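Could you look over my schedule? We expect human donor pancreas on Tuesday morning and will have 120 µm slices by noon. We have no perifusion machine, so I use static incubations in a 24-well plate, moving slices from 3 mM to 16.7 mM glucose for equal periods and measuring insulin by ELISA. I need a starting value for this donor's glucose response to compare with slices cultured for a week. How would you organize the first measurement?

Most people would wash the slices and assay on Tuesday afternoon. However, cutting temporarily blunts glucose-stimulated secretion, and a few hours in buffer do not appear to restore it, so your starting value would probably be too low.

Assay on Wednesday, after about 24 hours in culture on gas-permeable dishes, which keep the tissue oxygenated. Then preincubate as usual, run both incubations, and divide high-glucose insulin by low-glucose insulin. Compare the week-old slices with that ratio.

The evidence is limited and comes from perifusion, so check the effect in your plates by assaying neighboring slices on Tuesday.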